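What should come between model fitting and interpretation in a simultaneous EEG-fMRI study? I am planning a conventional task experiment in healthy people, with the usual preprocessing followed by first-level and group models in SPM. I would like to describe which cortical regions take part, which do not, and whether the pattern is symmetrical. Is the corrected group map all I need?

Best answer: A patch of cortex in EEG-fMRI images can be dim enough that SPM classes it as non-brain. This comes from practical experience, specifically over left parietal cortex with a Philips Intera 3T, 32-channel BrainAmp EEG and SPM8. On other systems, check the entire brain before trusting the default mask.

The group map alone falls short because untested and unresponsive cortex both look blank. SPM's default admits voxels only when they exceed 80% of the global mean in all volumes, and then uses the intersection across participants. A single person's dark patch can make a bilateral response look one-sided, whatever p-value you choose.

The most important step is to display the first-level and group masks on the anatomy. Work out what proportion of each region of interest is included, then see whether gaps line up with dark areas in the individual mean functional images. Intact coverage and intensity mean you can carry on as usual.

To recover excluded cortex that has usable signal, work on spatially normalised, smoothed images:

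1. Obtain the mean image, M, for each participant.
2. Average all of them to make G.
3. Form each participant's correction map, C = G / M, protecting against denominators close to zero.
4. Apply C to every one of their smoothed volumes by multiplication.
5. Re-estimate both model levels and verify that the region is now included.

This is a serviceable remedy, though it has not been shown superior to changing the mask. It leaves any darkening common to the whole group in place. Should gaps persist, first try reducing the intensity threshold and supplying an explicit brain mask, accepting that noisy voxels may enter.

Rescaling does not improve temporal signal-to-noise ratio, so compare that between hemispheres before testing symmetry. Also regress individual activation estimates on regional attenuation, 1 − M / G. An association points to a remaining artefact, while finding none in a small sample is only mildly reassuring.

Interpret the regions that were actually tested, and list those lacking usable signal as not assessable.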